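A low glucose yield from cellulose powder is easily misread as low cellulose content. Some coarse grades fail to dissolve fully in the customary hour of acid treatment, probably because acid enters them slowly. Milling and longer swelling recover more.

Likewise, gaps in collagen staining along rat brain vessels need not mean missing collagen. They tend to fall where astrocyte cells wrap most tightly, possibly excluding the antibody. Both methods rely on something getting through the material around its target.

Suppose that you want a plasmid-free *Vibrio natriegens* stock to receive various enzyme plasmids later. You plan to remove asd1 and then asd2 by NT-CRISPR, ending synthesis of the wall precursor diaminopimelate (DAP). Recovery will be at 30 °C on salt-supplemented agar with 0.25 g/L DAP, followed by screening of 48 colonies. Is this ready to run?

Here DAP must make the journey, like the acid or antibody, and an envelope that excludes it would starve the mutant amid plenty. Added DAP appears not to rescue this species, possibly for that reason, so expect no double mutants. Since living cells cannot be milled, supply DAP from within, a standard strategy still untested here.

1. Before deleting asd2, introduce constitutive asd1 on a compatible, curable helper lacking the guide target and homology arms.
2. Delete asd2, selecting for helper and editing plasmids. Edit an empty-vector control on DAP.
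3. Confirm by PCR from outside the arms and by sequencing.
4. Store the strain with its helper, and introduce each asd-bearing enzyme plasmid before curing it.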